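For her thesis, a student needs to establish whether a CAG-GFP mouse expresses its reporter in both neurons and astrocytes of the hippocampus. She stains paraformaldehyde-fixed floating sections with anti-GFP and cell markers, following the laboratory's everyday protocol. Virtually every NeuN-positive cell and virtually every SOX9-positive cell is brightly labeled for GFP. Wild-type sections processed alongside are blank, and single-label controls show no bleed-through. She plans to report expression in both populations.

**1. When can this kind of staining misrepresent which cells express GFP?**

It can mislead when aldehyde-fixed tissue shows bright neurons but weak or absent astrocytes. Fixation probably hides some epitopes, so dimmer cells can go undetected despite containing the reporter. Before calling those cells negative, one would compare sections given heat retrieval ahead of blocking with untreated adjacent sections.

**2. Which observation settles whether that concern applies here?**

Nearly all the SOX9-positive cells are already bright. The concern is that expressing astrocytes go missing, and her preparation plainly leaves enough accessible GFP to find them. Her controls show that the signal depends on the transgene and does not leak in from another channel. Heating has essentially no missing population to recover and could not change her answer.

**3. What should she do next?**

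She should keep her protocol and finish the counts. For each animal and marker, she divides the cells carrying both labels by all cells carrying the marker. She can then report hippocampal expression in both neurons and astrocytes, as planned.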